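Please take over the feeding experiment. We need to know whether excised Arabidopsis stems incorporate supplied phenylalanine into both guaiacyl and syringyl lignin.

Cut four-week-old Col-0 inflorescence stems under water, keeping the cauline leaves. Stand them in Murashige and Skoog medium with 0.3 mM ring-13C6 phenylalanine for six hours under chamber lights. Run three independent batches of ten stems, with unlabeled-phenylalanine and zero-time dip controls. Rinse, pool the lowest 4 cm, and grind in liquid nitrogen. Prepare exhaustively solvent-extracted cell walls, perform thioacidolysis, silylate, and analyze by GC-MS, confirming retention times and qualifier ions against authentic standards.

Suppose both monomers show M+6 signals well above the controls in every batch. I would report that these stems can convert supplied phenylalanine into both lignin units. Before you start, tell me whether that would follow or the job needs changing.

Let us trace the labelled ring from the medium to the detector. Feeding through a cut end requires a working transpiration stream and tissue that is still making lignin. Cutting under water protects the xylem, the cauline leaves draw solution upward in the light, and the bases of young Col-0 inflorescence stems are lignifying both vessels and fibres. Syringyl deposition lags behind guaiacyl, so young stems might give a weak syringyl signal. That would threaten a negative result, but we are supposing clear signals in both.

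Next we ask whether the label survives. Deamination, hydroxylation, methylation and side-chain reduction all preserve the six ring carbons. The main silylated thioacidolysis fragments retain the ring too, so guaiacyl should move from m/z 269 to 275 and syringyl from 299 to 305. Natural isotopes, including those of silicon and sulfur, contribute very little six units up. The unlabelled control measures that contribution along with any coeluting material, and the standards confirm identity.

Could we be seeing label that never entered lignin? The lowest segment sits in the feeding solution, but adsorbed or protein-bound phenylalanine cannot become a methoxylated lignin monomer during analysis, and the dip control checks carryover. Soluble monolignols, glucosides and small oligomers are more plausible impostors, but exhaustive extraction removes them. Thioacidolysis then releases its diagnostic products from beta-O-4 linked units, which is good evidence of coupling in the wall. Microbes are not a credible source of those structures in six hours.

Wounding and extra phenylalanine could alter flux, and thioacidolysis samples only part of the polymer. Those points would matter if we claimed natural rates or the overall syringyl to guaiacyl ratio. Your statement says only that these excised stems can make the conversion.

I would go ahead as planned. With both M+6 signals well above the controls in every batch, I am confident that the risk of misreading them is small and that your conclusion would follow.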